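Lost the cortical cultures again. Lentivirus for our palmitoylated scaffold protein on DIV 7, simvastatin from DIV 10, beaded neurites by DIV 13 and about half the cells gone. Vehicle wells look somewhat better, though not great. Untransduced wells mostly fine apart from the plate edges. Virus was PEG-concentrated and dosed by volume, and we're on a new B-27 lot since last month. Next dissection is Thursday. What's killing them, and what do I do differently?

My best bet is toxicity from the virus prep or dose, with simvastatin finishing off stressed neurons, since transduced vehicle wells suffer too. On Thursday, plate a small comparison that separates the causes:

- PEG carries over producer-cell debris, and equal volumes can hide very different doses. Titre the virus and try MOIs of 1, 3 and 10, or fourfold dilutions if time is short. Replace with saved conditioned medium the next morning.
- The scaffold itself may be toxic. Include a matched GFP virus prepared identically. If both kill, blame the prep or dose and pellet through 20% sucrose. If only the scaffold does, use a weaker promoter.
- Simvastatin can bead neurites by depleting geranylgeranyl pyrophosphate. Try 0.1, 0.3 and 1 µM for 24 to 72 hours, with and without virus, keeping DMSO at or below 0.1%. Rescue by 100 to 200 µM mevalonate indicates an on-target effect.

Healthy untransduced wells make B-27 an unlikely main cause, though compare the old lot if any remains. The edge losses look like evaporation, so fill the outer wells with sterile water.

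Photograph the same fields on DIV 7, 10 and 13, because damage before DIV 10 cannot be the statin. If cells are scarce, prioritise the virus dilutions and GFP control.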